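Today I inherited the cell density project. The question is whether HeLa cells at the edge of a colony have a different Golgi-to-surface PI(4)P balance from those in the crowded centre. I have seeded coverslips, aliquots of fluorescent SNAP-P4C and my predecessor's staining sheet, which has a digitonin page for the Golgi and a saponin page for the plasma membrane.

Do I need both pages? Those separate treatments were devised for antibodies, and following them would leave me with no cell measured at both sites. My recombinant probe should reach Golgi, surface and endosomal pools in a single preparation. I will add 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde), quench, then give 45–60 minutes on ice with 500 nM probe in 5% BSA and 0.5% saponin before washing and post-fixing. There is little quantitative validation, so I will check each pool against its own marker.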